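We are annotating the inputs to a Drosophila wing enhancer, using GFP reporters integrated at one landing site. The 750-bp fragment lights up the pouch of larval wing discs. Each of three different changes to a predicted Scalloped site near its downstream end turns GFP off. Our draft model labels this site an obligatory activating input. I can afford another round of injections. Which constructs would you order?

Order two nested truncations first, each removing the downstream end through the site and its neighbors. Your three changes make an accidentally created binding site unlikely, but all might leave a faulty complex that blocks an otherwise capable enhancer. Excising just the motif could do the same.

1. Image the truncations alongside wild type and two substitutions that replace the whole motif without altering spacing. Record the fraction of transgenic larvae expressing GFP, its distribution and its brightness.
2. If both kinds of construct lose signal, keep the activating input in your model, acknowledging that truncation removes additional sites.
3. If a truncation stays bright, drop "obligatory." Flip 50–80 bp spanning the site in both normal and mutant enhancers, using two sets of breakpoints. When both flipped versions work, local disruption is favored. Nobody knows how common such rescue is.
4. Before erasing the input, especially if the flipped mutant stays dark, alter nearby sites in both normal and mutant backgrounds. A gain in GFP suggests that truncation removed a repressor, concealing a real activator.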